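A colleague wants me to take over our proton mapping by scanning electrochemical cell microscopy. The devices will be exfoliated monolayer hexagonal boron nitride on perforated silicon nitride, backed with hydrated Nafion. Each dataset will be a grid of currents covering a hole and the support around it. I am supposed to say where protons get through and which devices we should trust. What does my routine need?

It needs topography before anything else. My instinct would be to call everything outside the hole zero and discard any device that lights up there. But some wrinkles in this crystal conduct protons well out over the support, so that instinct would give me too large a background and could waste good devices.

The protons probably cross the crystal and follow water under the wrinkle to a hole, though small cracks or a wet outer surface could also supply a route. I won't count that current as permeation through intact crystal.

For each device I'll overlay an atomic force image made after Nafion coating. It has to show the surrounding holes too, because a streak that seems isolated in my scan may belong to the hole next door. I'll trace the wrinkles, then draw the blank on flat supported patches distant from both wrinkles and rims, using settled currents only.

Then I'll follow up each supported signal above the noise. If a wrinkle ties it to a hole, I'll record it separately and keep the device. Otherwise I'll hold the device back for leak and damage checks.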